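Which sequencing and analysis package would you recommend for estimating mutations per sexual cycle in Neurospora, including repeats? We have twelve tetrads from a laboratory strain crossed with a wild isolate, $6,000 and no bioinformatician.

I'd buy Illumina sequencing for the progeny and long-read assemblies of both parents, then analyze them in Galaxy. The assemblies matter because most mutations will be RIP in repeats, where the standard reference represents your wild parent poorly.

Sequence one spore from each sister pair, 48 in all, plus both parents, using PCR-free 150 bp paired reads at 40-fold coverage. Allow roughly $3,500, plus $1,500 for PacBio HiFi with assembly included and $1,000 for a core analyst's help, subject to quotes. Nanopore polished with your Illumina reads is a good substitute if HiFi costs too much.

Use fastp, BWA-MEM and haploid FreeBayes calling against each parental assembly, keeping calls from whichever parent contributed that segment. Require about ten well-mapped reads, 90% allele support and absence from the parents. Check that markers segregate 2:2, and keep mutations shared by two products, as expected for RIP. Count those once per tetrad, and report each parent's rates per callable base separately for repeats and unique sequence.

Before averaging the parents, check each for an intact rid gene and new, clustered C-to-T or G-to-A changes in repeats. The wild isolate Mauriceville (FGSC 2225) is a rid mutant, largely RIP-deficient even with a proficient partner. If yours is deficient, keep the rates separate, since averaging would roughly halve the proficient rate.

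Short reads will still miss long, nearly identical repeats. If those are your main interest, long reads on four or five tetrads would be the better buy. Either way, take the parents and one tetrad through the whole analysis first, and use asci from different perithecia where possible, since neighbors can share RIP events.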